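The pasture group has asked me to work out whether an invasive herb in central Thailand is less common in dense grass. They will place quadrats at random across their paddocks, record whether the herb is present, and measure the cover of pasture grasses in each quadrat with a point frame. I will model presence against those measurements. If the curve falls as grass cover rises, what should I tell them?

I will fit the presence model and read the grass curve as usual. Falling curves become ambiguous when the predictor is a consensus land cover score, because low values can reflect disagreement among source maps. Here the predictor comes from a point frame in the same quadrat as the plant, so a low value means little grass. Random placement also means that the records do not follow collectors' favourite spots. If the curve declines, I will tell the group that the herb occurs less often where pasture grass is dense.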